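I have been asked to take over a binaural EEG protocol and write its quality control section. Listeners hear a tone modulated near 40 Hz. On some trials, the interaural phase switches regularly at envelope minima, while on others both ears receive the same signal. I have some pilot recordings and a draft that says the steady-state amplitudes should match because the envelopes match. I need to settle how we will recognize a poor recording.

I cannot assume those amplitudes will match. The modulation rate is a multiple of the switch rate, so a harmonic of the switching response occupies the envelope bin, however long my epochs are. Isolated phase changes would suggest suppression, but here I should expect a modest increase.

My main recommendation will be modulation near 80 Hz, where those harmonics have largely died away. I will also interleave controls with equally large jumps that are identical in both ears.

For the existing recordings, I will cut epochs to whole switching cycles and average the complex spectra. Then I will examine the harmonic series in each condition, particularly one switch rate above and below the modulation rate. If switching produces peaks there about as large as the amplitude difference between conditions, overlap is plausible. Subtracting them would ignore phase. I would instead take envelope encoding from the controls and assess quality from nonharmonic bins and rejection rates.

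I should word this cautiously. Overlap has not been shown directly to cause the increase, and our electrodes or listeners could give another direction.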